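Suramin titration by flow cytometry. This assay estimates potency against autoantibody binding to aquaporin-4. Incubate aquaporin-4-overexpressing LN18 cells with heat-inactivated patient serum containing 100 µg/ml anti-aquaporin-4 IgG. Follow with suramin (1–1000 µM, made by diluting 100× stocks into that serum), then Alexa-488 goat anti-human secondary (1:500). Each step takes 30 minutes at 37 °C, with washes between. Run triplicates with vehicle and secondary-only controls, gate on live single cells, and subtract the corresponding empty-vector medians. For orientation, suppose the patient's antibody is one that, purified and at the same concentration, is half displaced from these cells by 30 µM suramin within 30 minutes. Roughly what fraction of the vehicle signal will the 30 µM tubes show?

Your cytometer reports human IgG remaining on the cells, so the signal falls only if enough free suramin reaches its target to displace antibody. Other serum IgG could stick to LN18 cells and give the same fluorescence, but empty-vector subtraction removes most of that, and live gating excludes the stickiest cells. Washing also keeps most serum and suramin away from the secondary. Residual background would have to rival the signal from overexpressed aquaporin-4 to matter, which is unlikely.

The larger issue is that you dilute the suramin into serum. A 100× stock leaves the medium about 99% serum, containing roughly 600 µM albumin, which survives ordinary heat inactivation. Suramin is about 99% or more protein-bound in plasma, and at 30 µM it faces a twentyfold molar excess of albumin. Free drug will therefore be roughly 0.1–0.3 µM, about a hundredth or less of the concentration that half displaces purified antibody. For a simple inhibition curve, that gives about 1% displacement at most. Even with 5% free drug, you would lose only about 5% of the signal. The serum also resupplies antibody during this step, further favouring occupancy.

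If suramin had no activity against this antibody at all, these tubes would look essentially the same. A flat response at 30 µM therefore could not distinguish an inactive drug from a sequestered one.

Expect roughly 95–100% of the vehicle signal, probably indistinguishable from vehicle. Substantial displacement may appear only towards the top of your range, as albumin binding begins to saturate. To measure intrinsic potency, apply suramin in buffer without serum or BSA, using purified IgG if antibody must be present during that step. Keep the serum series if you want apparent potency in serum, ideally measuring free suramin by equilibrium dialysis.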